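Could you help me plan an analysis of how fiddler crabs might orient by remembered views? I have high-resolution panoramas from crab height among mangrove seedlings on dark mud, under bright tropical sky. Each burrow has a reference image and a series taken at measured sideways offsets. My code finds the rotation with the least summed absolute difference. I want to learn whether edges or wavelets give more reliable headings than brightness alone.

Start by giving brightness a fair chance. Against that sky, nearby seedling silhouettes will probably control the raw match, and they shift quickly with position. Your other encodings blank uniform sky as a side effect, so they could win for that reason alone.

Convert to greyscale, pick a sky cutoff from the histogram, and check that the mask excludes glints on wet mud. Replace sky values with zero in reference and offset images, retaining all others. Make sure the horizon contrast actually falls. Treat this as the standard to beat, and show unmodified greyscale for context. Around 1°/px, the adjustment can turn the weakest option into one that equals edges and outperforms wavelets.

Next, compare Canny edges and first-level vertical Haar magnitudes with both pixel versions at 0.5, 1, 2 and 4°/px. Score the distance at which 10% of sites err by over 22.5°. Any wavelet lead should appear at the finest scale, where distant foliage still has texture.

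Finally, repeat with tilt and an obstruction. These expectations come mainly from simulated tussocks, so mangroves need their own ranking.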